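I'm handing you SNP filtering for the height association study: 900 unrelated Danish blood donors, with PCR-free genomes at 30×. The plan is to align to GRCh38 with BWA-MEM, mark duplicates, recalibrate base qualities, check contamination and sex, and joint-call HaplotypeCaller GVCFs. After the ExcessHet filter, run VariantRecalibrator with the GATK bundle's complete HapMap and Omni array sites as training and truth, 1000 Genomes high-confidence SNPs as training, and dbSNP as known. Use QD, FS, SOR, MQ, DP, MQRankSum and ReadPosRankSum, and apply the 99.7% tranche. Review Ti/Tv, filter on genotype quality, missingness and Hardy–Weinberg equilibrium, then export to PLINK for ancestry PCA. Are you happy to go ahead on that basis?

Variant recalibration learns what reliable calls look like from trusted sites, so it needs plenty of variants, good overlap with the training resources and annotations that behave comparably across the callset. Nine hundred human genomes at 30× will supply many millions of SNPs, and Danish common variation is well represented in HapMap, Omni and 1000 Genomes. These are the conditions for which the method was designed.

Using the complete array resources might seem to risk training on sites that do not vary in these donors. However, the model uses only sites that overlap the callset, so absent variants do not dilute training. Array sites do favour common variants in accessible sequence, which means that 99.7% describes sensitivity at truth sites and may overstate it for rare or difficult SNPs. That matters little here, because a height study of this size draws nearly all its power from common variants.

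Including DP would be questionable for exomes, where capture efficiency makes depth vary widely. In PCR-free genomes with consistent coverage, unusual depth is informative about collapsed repeats and mapping errors. MQ can have too little variance for stable fitting, but that usually produces an evident modelling failure and does not justify removing it in advance.

The ExcessHet filter assumes a large, unrelated cohort, which this is. Hardy–Weinberg filtering before PCA could discard real variants in a strongly structured sample, but structure among Danish donors should be too mild to cause appreciable loss at customary thresholds. Contamination and sex checks address sample problems, while genotype quality and missingness filters catch poor individual calls that site-level recalibration leaves behind.

The remaining risks are small, and the data fit the assumptions of the pipeline. There is good reason to be confident in going ahead as planned.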